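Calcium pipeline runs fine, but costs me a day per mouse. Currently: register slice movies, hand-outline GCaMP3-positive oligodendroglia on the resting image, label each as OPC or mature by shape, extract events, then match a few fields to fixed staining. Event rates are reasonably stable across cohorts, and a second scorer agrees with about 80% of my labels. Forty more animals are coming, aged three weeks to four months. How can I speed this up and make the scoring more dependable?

I'd automate the outlining and check your labels against markers before scaling up. The main weakness is relying on the resting image. GCaMP3 is dim, so you may miss quiet cells. When induced in OPCs, it can also fade as they mature, so your "mature" group may be largely premyelinating, even in adults. That may not hold in your line, but stable event rates and scorer agreement wouldn't reveal either problem.

Start with a reference set of roughly 200 cells from six or so mice spanning your ages. Match live fields to staining for GFP, PDGFRα and ASPA, adding BCAS1 for intermediate cells if you have a channel. CC1 alone won't separate premyelinating from myelinating cells, so check a subset for processes continuous with MBP-positive sheaths. Measure both how often your labels are right and what fraction of each stained class was visible live. A quick z-stack with vessel landmarks after each movie makes matching much easier.

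For speed, train Cellpose on your existing outlines and run it overnight on mean images, adding candidates from maximum ΔF/F or local correlation images. You then only correct mistakes. Suite2p is a good alternative for active somata but tends to miss silent cells, while AQuA suits spreading events in processes. Keep your event extraction unchanged, and rerun three or four finished mice to see whether the new ROIs shift the rates.

For scoring, write a one-page guide with stained examples and allow OPC, intermediate, myelinating and uncertain labels, requiring visible sheaths or marker confirmation for myelinating. Score shuffled crops blind to age and activity, have your colleague repeat 10 to 20%, and report kappa. A simple shape classifier can take over the easy calls if it holds up on mice it wasn't trained on. Leave calcium activity out of its inputs, since that is your outcome.

If shape proves unreliable, fix every imaged slice and classify by staining. If myelinating cells are mostly invisible, narrow your claims to OPCs and differentiating oligodendrocytes or add tdTomato to future crosses. Then freeze the settings for all forty animals and analyse by mouse, accounting for age and, if the line is inducible, time since tamoxifen.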